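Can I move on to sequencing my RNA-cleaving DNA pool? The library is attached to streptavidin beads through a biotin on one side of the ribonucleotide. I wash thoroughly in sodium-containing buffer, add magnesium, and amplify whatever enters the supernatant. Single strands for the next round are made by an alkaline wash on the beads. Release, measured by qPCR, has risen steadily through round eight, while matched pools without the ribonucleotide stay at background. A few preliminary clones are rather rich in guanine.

Yes, go ahead. Guanine-rich winners deserve particular suspicion when survivors are chosen by their position on a urea gel. In that setting, salt carried into the loading buffer can let intact strands fold tightly and travel with the shorter product, so they get excised and amplified without ever reacting.

Your survivors are chosen by leaving a bead, and you count them by qPCR. Neither step sorts molecules by mobility, and becoming compact does not sever a strand from its biotin. You therefore have no reason to add precipitation and hot loading to your rounds. Beads can leak DNA, but your control without the ribonucleotide already addresses that. The ordinary interpretation, that cleavage activity is being enriched, is reasonable. Guanine richness alone does not argue against it, since real catalysts can have that composition.

I would proceed in the usual way.

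1. Freeze part of the round-eight pool and keep your earlier pools.
2. Amplify the released DNA with as few cycles as practical and add sequencing adapters. Include a couple of earlier rounds under separate indexes.
3. Trim the constant regions, group related reads into families and compare their frequencies between rounds.
4. Choose representatives of both abundant and rapidly rising families, without penalising guanine content.
5. Make each with its ribonucleotide and biotin, then measure release over time. Include a sample without magnesium and an all-DNA counterpart.
6. At each time, divide the amount released by the sum of released and still-bound DNA, and compare that fraction with the controls.
7. Take the best performers into solution and confirm the expected fragments, as you would for any new catalyst.

If you want faster enzymes, you can continue selecting with shorter magnesium incubations while you wait for the reads.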